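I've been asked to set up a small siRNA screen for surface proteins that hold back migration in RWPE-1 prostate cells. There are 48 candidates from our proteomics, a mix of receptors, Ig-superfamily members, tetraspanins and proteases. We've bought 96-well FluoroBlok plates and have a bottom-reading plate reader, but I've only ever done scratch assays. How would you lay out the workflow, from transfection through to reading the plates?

I would reverse transfect in ordinary 96-well plates, transfer to FluoroBlok at 72 hours and read a calcein endpoint. Start with pooled siRNAs at 20 nM and about 0.2 µl RNAiMAX per 10,000 cells, transfecting enough wells to supply each insert. Include non-targeting and mock controls, plus a lethal siRNA to check delivery.

Pilot the migration first, comparing 10,000, 20,000 and 40,000 cells at 8, 16 and 24 hours. Since you want increased migration, choose conditions giving a low but measurable baseline. If RWPE-1 barely cross, coat the membranes with collagen I.

For the screen, withdraw EGF and pituitary extract overnight. Detach with Accutase, since keratinocyte medium won't neutralise trypsin, wash, and seed in 50 µl of unsupplemented medium over 200 µl of complete medium. Run triplicates across two plates, each with scattered non-targeting, no-attractant and cell-free wells. Seed the same suspensions into an ordinary plate to measure viable input, so that differences in cell number don't become false hits.

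Freshly detached controls lack junctions, so you could miss candidates that restrain migration through cell contacts. For likely adhesion proteins, also seed densely and starve on the insert for 12 hours, with unsupplemented medium on both sides, before adding attractant. RWPE-1 may form poor junctions in low-calcium medium, so first check controls for E-cadherin at cell borders.

At the endpoint, move the inserts into 4 µg/ml calcein AM in HBSS for an hour at 37 °C. Read from below at about 485/530 nm with fixed gain, checking for bubbles first.

Subtract blanks, correct for input and normalise to each plate's non-targeting wells. Run the screen three times, then confirm hits with individual siRNAs, qPCR and your scratch assay.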